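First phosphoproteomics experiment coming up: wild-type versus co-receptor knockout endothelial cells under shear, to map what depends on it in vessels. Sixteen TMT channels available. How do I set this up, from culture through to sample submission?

I'd run one 16-plex with wild-type and knockout cells, each static and sheared, in four independent replicates. A single plex needs no bridge channel.

1. Agree on input and buffer with the facility first. A typical target is 100 to 200 µg protein per channel, so test your yield and use large plates or pool slides.
2. Use matched cells, ideally four donors each split between knockout and control editing, and confirm protein loss. Avoid relying on one clone. Run all four conditions together for each replicate.
3. Keep serum present, because you want to model vessels and scarce ligand can make a ligand-capturing co-receptor look essential. For endoglin, use 20% in all conditions to supply BMP9 and BMP10. Lots vary, so check that extra BMP9 no longer raises pSMAD1/5. Other co-receptors need their own serum pilot. Equilibrate confluent cells overnight in the flow medium, and avoid fresh medium at flow onset.
4. Choose the timing deliberately. For vessel-like signaling, I'd use 24 hours at about 15 dyn/cm² for arteries, or less for veins. Choose 15 to 30 minutes instead if you want initial sensing, with fewer secondary effects. Pilot both times in both genotypes, since the answer can change: in 20% serum, endoglin depletion can leave early pSMAD1/5 unchanged yet raise it at 24 hours. Blot KLF4 for sustained flow and phospho-Akt for onset, plus a known co-receptor target.
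5. Harvest quickly and identically. Rinse with ice-cold PBS to remove serum proteins, then lyse in fresh 8 M urea and 50 mM HEPES or TEAB, pH 8 to 8.5, with protease and phosphatase inhibitors. Avoid heating, which causes carbamylation, and Tris, which competes for the label if carried over.
6. Sonicate, clarify, measure by BCA and snap-freeze equal amounts. Keep aliquots to confirm knockout and flow response before shipping on dry ice with a sample sheet.
7. Request TMTpro labeling with randomized channels, a labeling check, Fe-IMAC enrichment and fractionation. Have about 5% reserved before enrichment for total proteome, to separate phosphorylation changes from protein abundance.

Plan to test the genotype by shear interaction in limma, blocking on replicate and controlling the false discovery rate. That identifies the flow responses that depend on your co-receptor.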